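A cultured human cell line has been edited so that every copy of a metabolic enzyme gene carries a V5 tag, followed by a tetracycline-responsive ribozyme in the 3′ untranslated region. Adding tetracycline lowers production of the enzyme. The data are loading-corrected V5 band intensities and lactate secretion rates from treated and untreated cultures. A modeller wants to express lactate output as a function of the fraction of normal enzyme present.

A hasty calculation would label the ratio of the two V5 bands "fraction of normal", and be wrong by whatever factor the edit itself changed expression.

Let the parental cells contain an amount P. Editing multiplies this by an unknown B, and tetracycline leaves a fraction r. With detection constant k, the untreated band is kPB and the treated band is kPBr. Dividing yields r, and B cancels, so no number of repeats can recover it.

The model, however, needs W = PBr / P = B × r. For illustration, r = 0.3 means 30% of normal when B = 1, but 90% when B = 3.

Finding B requires a signal from the parent, which lacks V5. Therefore, measure parent and independent edited clones, with and without tetracycline, using an antibody against the enzyme itself. Use matched cultures and at least three biological replicates. Then B is the normalised untreated edited signal divided by the untreated parental signal.

Check that tetracycline leaves the parent unchanged and that both antibodies agree on r. Measure lactate in all four conditions and fit it against W, carrying the uncertainty through.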